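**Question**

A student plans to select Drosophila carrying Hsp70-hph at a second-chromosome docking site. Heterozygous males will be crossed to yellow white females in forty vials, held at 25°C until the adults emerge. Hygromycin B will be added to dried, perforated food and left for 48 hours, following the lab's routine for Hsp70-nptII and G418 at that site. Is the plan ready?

**Model answer**

Uneven drug distribution is a natural concern, but perforating the food and soaking it for two days addresses that.

The weakness lies in carrying a routine over to a new gene when it depends on promoter leak. Uninduced expression that meets one protein's requirement can miss another's, even at the same locus.

Success with G418 therefore does not vouch for hygromycin. Unheated Hsp70-hph can leave carriers unprotected, probably through too little expression, so all forty vials could yield poorly.

The plan needs induction. Immerse the vials three-quarters in a 37°C bath for 30 minutes, 24 hours after setup and again on days 3, 5 and 7. Since the need depends on site as well as marker, first test the cross and non-carriers over a dose range including vehicle, with and without heat, four vials each. Scale up at the lowest dose that kills all non-carriers and gives about 50% of the matching vehicle yield.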